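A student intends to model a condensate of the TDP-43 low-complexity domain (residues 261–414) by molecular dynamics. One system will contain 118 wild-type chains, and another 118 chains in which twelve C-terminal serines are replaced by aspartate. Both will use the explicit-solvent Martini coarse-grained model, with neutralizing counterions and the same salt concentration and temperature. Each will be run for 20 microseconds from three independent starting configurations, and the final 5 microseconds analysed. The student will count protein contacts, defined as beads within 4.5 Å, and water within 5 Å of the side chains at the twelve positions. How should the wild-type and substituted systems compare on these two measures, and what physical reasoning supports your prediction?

Each substitution replaces a neutral polar side chain with a charged one. Twelve per chain add 1,416 negative charges to the system, concentrated in the C-terminal segments. These groups repel one another and are costly to remove from water, so they should favour solvent over protein neighbours. The question is whether the supporting ingredients could hide that tendency.

The counterions do more than neutralize the box. Roughly 1,400 additional cations will screen the aspartates, and some will sit beside them, displacing water or linking chains. To reverse the result, they would have to make aspartate stickier than serine. That is unlikely for monovalent ions, which Martini represents as hydrated beads, so screening should only soften the difference.

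The solvent and force field also influence compaction. Standard Martini water represents four molecules per bead and screens charge through a uniform dielectric constant, and unadjusted Martini tends to make disordered proteins too cohesive. Both condensates may therefore remain intact and rearrange slowly. However, charged beads still interact strongly with water, and local hydration requires only small movements, for which 15 microseconds of equilibration should suffice.

The counting rule has its own effect. Regular Martini beads are about 4.7 Å across, so a 4.5 Å cutoff captures only close encounters, and bonded neighbours must be excluded. This lowers the absolute counts in both systems. Versions that assign different bead sizes to serine and aspartate could also shift the magnitude, which a comparison at about 6 Å would reveal.

The substituted system should show fewer protein contacts, especially between chains at the C-terminal positions, and more water around the twelve side chains. Wild-type serines should remain more buried in the protein network. Favourable aspartate hydration and electrostatic repulsion together predict a looser, wetter condensate, which need not dissolve because its aromatic and hydrophobic interactions remain available.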